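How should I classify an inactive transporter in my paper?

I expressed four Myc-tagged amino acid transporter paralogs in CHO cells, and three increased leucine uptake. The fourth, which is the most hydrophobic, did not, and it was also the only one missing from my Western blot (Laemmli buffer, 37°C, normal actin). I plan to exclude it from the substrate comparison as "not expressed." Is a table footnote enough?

Reblot a fresh pellet prepared at room temperature before excluding it. Even 37°C can hide a very hydrophobic transporter while sparing its paralogs and actin, so yours might be present without transporting leucine.

After DNase I digestion, add an equal volume of unwarmed 2× Laemmli buffer. Incubate separate halves at room temperature and 37°C for about 45 minutes, then compare equal loads against untagged cells on a long exposure. This rescue is not widely documented, but a specific band would change your entry to "expressed, no uptake detected." Until then, write "expression unconfirmed."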